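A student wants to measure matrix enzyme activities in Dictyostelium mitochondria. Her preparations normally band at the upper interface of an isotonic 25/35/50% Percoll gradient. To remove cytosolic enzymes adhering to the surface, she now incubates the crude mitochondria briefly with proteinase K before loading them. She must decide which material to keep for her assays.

Question 1. Why might taking only her customary band lose the sample?

Although digestion removes little protein, it can leave intact mitochondria banding one step lower, at 35%/50%. The likely reason is that it cuts their links to light membranes from other organelles, which had served as floats.

Question 2. How should she choose her fraction?

She should wash away inhibitors, reserve an undigested portion, and digest the remainder for 10 minutes at room temperature. After chilling, adding PMSF to 0.5 mM and washing, she runs both on matching gradients at about 42,000 g for 60 minutes at 4 °C. She collects both interfaces separately and lets mitochondrial and contaminant markers decide. The shift is known from one Acanthamoeba strain, so Dictyostelium may move less or stay put.

Question 3. Would a lower band mean that she had broken the organelles?

Position alone cannot tell her that. She should check that an intermembrane-space protein survived digestion, or look for both membranes by electron microscopy.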